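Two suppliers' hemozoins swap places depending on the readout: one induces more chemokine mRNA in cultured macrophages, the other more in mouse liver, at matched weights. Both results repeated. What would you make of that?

My best bet is that the two differ in crystal size, which depends on how they were made. In cultured mouse macrophages, nanocrystals of around 0.1 µm can induce more chemokine mRNA than parasite-sized crystals of 0.5 to 1 µm, probably because they offer more surface per microgram. That ranking needn't hold in liver, where the larger crystals can induce some genes more strongly. So I'd suspect the culture winner has the smaller crystals, though that needs checking.

Aggregation could contribute, since even nanocrystals can form large clumps. In a dish, these settle onto macrophages sooner and can look more potent. After intravenous injection, which I'm assuming you used, they can lodge in the lungs while better dispersed material reaches the Kupffer cells.

Three other explanations are worth considering, in this order:

- The time courses may differ. Chemokine mRNA is transient, so a single sampling time can catch one preparation at its peak and the other on its way down. Try 2, 6 and 24 hours in culture, and an early and a late point in mice.
- One may carry endotoxin, free heme or, if parasite derived, lipids, DNA and protein, to which the two systems respond differently. Test endotoxin with a spike control, wash in pH 9 bicarbonate until the supernatant is colorless, and treat native material with nuclease before retesting.
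- The biology may really differ. Liver mRNA includes hepatocytes, endothelium and recruited leukocytes, and plasma coats crystals with proteins, including complement, that heat-inactivated culture serum doesn't fully reproduce. Precoating with fresh mouse serum is an easy first test.

I'd begin with scanning electron microscopy of both, since matching infrared spectra won't rule out a size difference. Also examine both suspensions under the light microscope in the actual vehicle and medium. Dissolve equal weights in NaOH and compare heme content too, since salt and water can inflate the weight. Then sonicate both identically and repeat the culture dose response with a viability readout, briefly spinning the pigment onto the cells to even out settling. If the gap closes, delivery explains the culture result. With any leftover tissue, compare pigment in liver and lung sections under polarized light to see whether the liver winner simply arrived in greater amounts.

If the reversal survives matching for delivered pigment, treat them as different materials. Choose using the system closest to your question, reserve one lot, and confirm key findings at the protein level with both. To model malaria, favor parasite-sized crystals and compare them with natural pigment at equal heme doses, since it can be more stimulatory than synthetic material.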